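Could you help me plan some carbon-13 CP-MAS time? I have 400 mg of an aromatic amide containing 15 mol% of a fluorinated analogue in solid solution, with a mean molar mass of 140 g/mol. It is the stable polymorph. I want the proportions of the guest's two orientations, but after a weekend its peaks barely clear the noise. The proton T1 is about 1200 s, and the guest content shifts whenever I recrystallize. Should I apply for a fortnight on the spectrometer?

In CP-MAS, proton relaxation sets how often you can scan, so signal-to-noise in a fixed time goes as 1/√T1. A fortnight would give you less than three times your weekend's sensitivity. Vigorous dry milling with copper(II) chloride can bring a T1 like yours to around a second without changing the polymorph, which is worth roughly thirtyfold.

The copper need not be crystallized into your solid. Spin diffusion probably links the interior protons to it, so you can avoid solvent altogether.

1. Record a powder diffraction pattern, and keep half the batch untreated.
2. To the other 200 mg, add 3.1 mg of anhydrous CuCl2. This comes from sample mass × (134.45/M) × x/(1 − x), with mean molar mass M = 140 and mole fraction x = 0.016.
3. Ball-mill the mixture dry at 30 Hz for 30 minutes.
4. Run the diffraction again. Look for new reflections, an amorphous halo and peak shifts that would signal altered guest content. If you find any, treat a fresh portion more gently.
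5. Measure T1 by saturation recovery, spacing delays logarithmically from 0.01 to 30 s. Include a few of many minutes to expose poorly doped powder. If recovery is still slow, increase the milling or copper, then recheck structure and linewidths.
6. Acquire with a recycle delay of 1.3 times the new T1. If that T1 is 1 s, you can collect 36,000 scans in about 13 hours.
7. Fit the guest peaks and compare their proportions with an independent measurement, such as a refinement of an undoped crystal. Orientations could change without visibly affecting the powder pattern.

These settings rest on one system and may not be optimal, so do not skip the checks. Having the stable form helps, but your amide must also resist amorphization and reaction with copper.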